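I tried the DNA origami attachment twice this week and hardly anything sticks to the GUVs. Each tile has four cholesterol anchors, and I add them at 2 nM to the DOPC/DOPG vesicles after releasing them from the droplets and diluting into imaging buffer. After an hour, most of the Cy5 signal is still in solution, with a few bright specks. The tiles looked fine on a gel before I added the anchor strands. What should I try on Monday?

My first bet is too little magnesium in the imaging buffer. DNA and DOPG are both negative, so tiles can stay in solution despite their anchors. Cholesterol-driven aggregation comes a close second and would explain the specks.

On Monday, run tiles with and without anchors on a cooled 1% agarose gel with about 11 mM MgCl2, including a sample incubated in imaging buffer. Meanwhile, test binding at 5, 10 and 15 mM MgCl2, keeping osmolarity matched and allowing for any EDTA.

- If magnesium restores binding, use the lowest level that works, since PG vesicles can clump. If they do, try 5 mM with 100 to 150 mM NaCl. Tiles that fall apart only in imaging buffer also need more magnesium.
- If anchored tiles stick in the well, they are probably aggregating. Warm the cholesterol strand alone to 60 °C for five minutes, then add it to purified tiles at room temperature, at about two per handle. Dropping to two anchors can also help.
- If the tiles look clean but won't bind, free anchors may be crowding the membrane, or leftover handle staples may be consuming them. Purify before adding anchors, and check that the design leaves the cholesterols exposed on one face.
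- If tiles bind gel-swollen vesicles from the same lipid mix but not yours, suspect residual surfactant or extra DOPG. Wash the GUVs by gentle settling and reduce any Krytox in the next prep. Fusion and release from fluorinated-oil droplets can retain DOPG better than DOPC, so your GUVs may be more negative than intended. Compare their zeta potential with the starting liposomes in the same buffer, though Krytox also shifts it, and try a third to half as much DOPG in the feed, watching the yield.

The best fallback, worth running in parallel, is to put the anchors on the vesicles first. Incubate with about 100 nM cholesterol strand for 20 minutes, wash, then add 2 nM tiles carrying complementary handles. This largely avoids aggregation. Block the chamber with BSA, and use a fluorescent complementary oligo on a separate aliquot to confirm that the anchors inserted.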